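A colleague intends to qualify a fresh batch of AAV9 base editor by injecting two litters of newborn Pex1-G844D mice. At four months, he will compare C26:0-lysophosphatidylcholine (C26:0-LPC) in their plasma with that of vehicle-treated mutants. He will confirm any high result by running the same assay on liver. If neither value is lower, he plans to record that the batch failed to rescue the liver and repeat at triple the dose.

Both the test and its confirmation measure C26:0-LPC, which stays at untreated levels at this age even when editing works. Moving from plasma to liver offers no protection, because the elevation persists there too. Meanwhile, total liver C26:0, fat staining and gene expression return almost to normal. As written, the plan would reject a good batch.

Tripling the dose is also poorly founded. The marker stays high across a tenfold span of doses that each end up correcting around half of liver alleles.

He should add wild types and match all groups for age and chow. At necropsy, he should divide each liver for sequencing, fat staining and measurement of total C26:0 and phytanic acid. The total must come from liver, as the plasma total shows only a small decline. C26:0-LPC still belongs in the record, since its persistence has not been shown to be harmless.

If editing is poor and nothing improves, he should investigate the batch and the injections. If roughly half the alleles are corrected and the sections and responsive lipids approach wild type, he should accept the batch at the current dose.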